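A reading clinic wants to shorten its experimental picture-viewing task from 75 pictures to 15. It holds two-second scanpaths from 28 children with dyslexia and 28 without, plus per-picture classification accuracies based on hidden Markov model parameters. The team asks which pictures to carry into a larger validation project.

Short scanpaths admit several fits, and random initialization selects one. Hence accuracy = seed-averaged accuracy + seed noise. Ranking pictures rewards both terms. Averaging pictures leaves some noise, potentially enough to flip significance. Permutation freezes the fits, so it cannot measure that noise.

Therefore, before shortlisting, repeat fitting, cross-validation and about 2,000 child-level label shuffles under each of at least ten predetermined seeds. Verify that shuffled accuracy sits near 50%, suspecting leakage if much higher. Report all runs. If overall significance fluctuates, any shortlist rests on fragile evidence. Rank by seed-averaged accuracy, then validate in new children.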